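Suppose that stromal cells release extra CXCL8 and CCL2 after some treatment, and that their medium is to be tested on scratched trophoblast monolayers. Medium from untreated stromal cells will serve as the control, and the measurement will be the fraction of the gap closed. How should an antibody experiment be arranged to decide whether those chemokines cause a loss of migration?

Closure does not always improve as antibody increases. For Swan-71 cells in medium from Brucella-infected decidualized T-HESC cells, paired R&D Systems antibodies rescue at 0.5 µg/mL each, while 1 µg/mL each fails and slows the control.

A plausible model is that migration peaks at an intermediate chemokine level. Treated medium lies above that level, partial neutralization returns it there, and stronger neutralization takes both media below it.

Let T(d) and C(d) be closure in treated and control medium at dose d. The deficit to explain is C(0) − T(0). The difference C(d) − T(d) can shrink merely because C(d) falls, so the reference must stay fixed:

Fraction rescued = [T(d) − T(0)] / [C(0) − T(0)].

Since this fraction can rise and then fall, a zero at one high dose excludes nothing. Measure both media at every dose, with matched isotypes, before the control closes.

In the system above, use 0.5 µg/mL each. Elsewhere, test the planned dose and its half, singly and combined, and titrate down if the larger rescues less or only slows the control.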